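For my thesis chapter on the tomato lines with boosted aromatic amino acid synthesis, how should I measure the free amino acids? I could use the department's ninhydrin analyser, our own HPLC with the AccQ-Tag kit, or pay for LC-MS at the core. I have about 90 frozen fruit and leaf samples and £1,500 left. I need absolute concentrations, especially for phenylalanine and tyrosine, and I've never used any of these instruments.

I'd pay for a small LC-MS pilot first, then use the ninhydrin analyser for whatever it can measure safely. Lines with boosted aromatic synthesis can accumulate arogenate, which the analyser's acidic extraction and buffers convert to Phe. That could inflate Phe severalfold and exaggerate the difference from wild type, even with perfect spike recovery. Tyr is unaffected.

Your lines may have little arogenate, so have the core compare acid extraction with methanol:chloroform extraction on wild type and your strongest line, in both tissues. For the latter, they should split phases with cold 1% 2-amino-2-methyl-1-propanol at pH 10, freeze-dry, and redissolve in 80% methanol with 1 mM NaOH. Their HILIC method must separate arogenate from Phe, since both give Phe ions. If acid gives higher Phe, measure Phe by the alkaline method. If they agree, use the analyser throughout.

The analyser gives reliable absolute concentrations, tolerates tomato's sugars and acids, and leaves you the least to learn, provided someone runs it routinely for free amino acids, usually with lithium buffers. Sensitivity should be adequate for Phe and Tyr. Get both quotes first, as you have about £16 per sample before the pilot and should reserve a fifth for repeats. At two to three hours per run, allow two to three weeks.

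Agree the preparation with the operator, but this is a reasonable start:

- Grind under liquid nitrogen and weigh about 100 mg without thawing. Dry a separate portion to get water content, and keep spare powder frozen for LC-MS.
- Extract in 1 mL of cold 3% sulfosalicylic acid containing norleucine at about 100 µM as internal standard. Check that it resolves from Tyr.
- Leave on ice for 30 minutes, spin at 16,000 g for 10 minutes, filter and adjust to the loading buffer's pH, usually about 2.2. Don't hydrolyse, as that releases protein amino acids.
- Randomise the order, and include standards and a pooled extract every 10 to 15 samples. Make sure the standard contains Trp, Gln, Asn and GABA.

Spike the pilot tissues with Phe and Tyr, aiming for 85 to 115% recovery. The high lines and fruit glutamate may need a second dilution.

AccQ-Tag is the better choice if the analyser is unsupported or too expensive and a labmate can train you, though it needs the same arogenate check. Allow a few weeks to learn it, and neutralise acidic extracts so that derivatisation goes to completion. Trp needs UV detection because its derivative fluoresces poorly.

Also choose the core if wild-type Tyr proves too low, or you want shikimate and other intermediates, but insist on labelled internal standards. All 90 samples may exceed your budget, so a subset may be more realistic.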